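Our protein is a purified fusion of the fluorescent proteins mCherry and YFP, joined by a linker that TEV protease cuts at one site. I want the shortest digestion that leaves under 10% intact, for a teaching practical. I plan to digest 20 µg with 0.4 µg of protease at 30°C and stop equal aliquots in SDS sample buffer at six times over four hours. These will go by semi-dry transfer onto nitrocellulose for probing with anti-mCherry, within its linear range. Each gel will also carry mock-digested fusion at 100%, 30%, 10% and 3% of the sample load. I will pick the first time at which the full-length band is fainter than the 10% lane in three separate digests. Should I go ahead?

Western blots become unreliable for quantitation when we assume that different proteins transfer and stain equally. The intact fusion is about 55 kDa and the released mCherry about half that, so semi-dry transfer and retention on nitrocellulose could favour one over the other, distorting a ratio of product to substrate. Our comparison, though, is between full-length fusion and full-length fusion on the same membrane. Those efficiencies cancel, and the 30% and 3% lanes bracket the threshold within the antibody's linear range.

Then there is mCherry itself, whose chromophore contains an acylimine bond that can hydrolyse on heating in sample buffer, breaking the backbone without any protease. That could pass for digestion. However, the mock-digested standards undergo the same breakage. If a fifth were lost, a sample with 10% intact and the 10% standard would both fall to 8%, and the crossing time would be unchanged. Extra fragments would run below the band we are scoring.

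Could cutting continue after sampling and make early times look too good? SDS unfolds TEV protease, so any residual activity should be brief compared with intervals spread over four hours. Equal aliquots also keep every time point tied to the same starting amount.

We should also consider whether there is enough enzyme. Twenty micrograms of fusion is roughly 360 pmol, and 0.4 µg of a 27 kDa protease is about 15 pmol, so each enzyme molecule must make around 22 cuts to pass 90%. Over four hours that is one cut every eleven minutes, a modest demand for an accessible site. The rate will fall as substrate runs out and the enzyme ages at 30°C, but we are observing the endpoint directly, so no kinetic assumption is needed. Six samples locate it only to the nearest interval, with the error on the safe side for a class.

Yes, we should go ahead as planned. The first time that passes in all three digests is very likely to be dependable for the practical.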